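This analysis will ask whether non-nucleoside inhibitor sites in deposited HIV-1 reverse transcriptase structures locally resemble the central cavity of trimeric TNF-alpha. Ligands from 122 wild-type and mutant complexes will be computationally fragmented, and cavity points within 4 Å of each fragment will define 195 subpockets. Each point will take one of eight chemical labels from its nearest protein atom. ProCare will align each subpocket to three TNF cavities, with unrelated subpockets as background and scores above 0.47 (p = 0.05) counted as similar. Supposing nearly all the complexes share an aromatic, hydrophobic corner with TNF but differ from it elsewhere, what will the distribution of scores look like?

Each score describes the neighbourhood of one fragment, so it will depend on which part of the inhibitor site that fragment occupies. A subpocket centred on the shared corner should align many aromatic and hydrophobic points with TNF and score well. One lying elsewhere should score like the background, and one that partly overlaps the corner should fall between them.

There are about 1.6 subpockets per complex. If nearly every complex contributes one that covers the corner, roughly 120 of the 195, or 60%, could score highly. The actual share will depend on where the ligands are cut and how fully the fragments cover the corner. By comparison, a 5% background rate would put about ten above 0.47 for each TNF cavity.

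Could the mutants create the resemblance? A substitution can relabel nearby points or reshape the pocket enough to move a borderline score. To produce the overall pattern, however, mutations would have to build the corner, whereas here it is common to nearly all the complexes, wild type included. Common resistance changes such as Y181C and Y188L also remove aromatic rings, which would tend to weaken this match. The mutants can therefore stay in the analysis.

We will plot all subpocket scores against the background for each TNF cavity, then summarize the best score per complex and inspect the leading alignments. The three cavities may shift the values somewhat, but should favour the same fragments.

We expect a broad distribution shifted above the background, possibly with two humps. Subpockets covering the corner, very roughly half or somewhat more, should lie above 0.47, while the rest should mostly overlap the background. Most complexes should have at least one subpocket counted as similar, even though many individual subpockets score low.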